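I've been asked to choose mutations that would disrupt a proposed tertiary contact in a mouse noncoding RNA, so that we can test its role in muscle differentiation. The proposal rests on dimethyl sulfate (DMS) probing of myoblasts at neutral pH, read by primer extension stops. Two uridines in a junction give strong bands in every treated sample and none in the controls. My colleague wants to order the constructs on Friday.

A rushed design could target a contact that doesn't exist. These bands may be pseudouridines, which apparently react more readily with DMS, so a mutant phenotype might reflect lost modification.

I'll keep both in the profile and first map DMS-free cellular RNA using the carbodiimide CMCT and alkaline reversal, alongside a control omitting CMCT. Surviving CMCT-dependent stops would indicate pseudouridine and weaken our rationale. Otherwise, unusual local structure remains plausible. This association has slim support and isn't seen consistently across labs, so our own mapping should guide the order.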